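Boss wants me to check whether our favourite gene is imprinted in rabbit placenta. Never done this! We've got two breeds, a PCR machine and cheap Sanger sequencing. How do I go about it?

Find a SNP in the transcript, then see whether heterozygous placentas express just one allele and which parent it came from.

First, sequence the gene's exons from ear DNA of several rabbits per breed, starting with the 3' UTR, where variants are commoner. Breeds aren't inbred, so genotype the actual parents, ideally choosing pairs homozygous for different alleles. Cross in both directions, which separates imprinting from one allele simply being stronger.

Collect placentas around day 14 to 18, aiming for at least three heterozygotes per direction, preferably from two litters each. Sample the fetal side, avoiding maternal decidua, rinse in cold PBS and snap freeze. Keep fetal tissue for genotyping.

Extract RNA, treat with DNase and reverse transcribe about 1 µg, including a control without reverse transcriptase. Amplify 300 to 500 bases around the SNP from both cDNA and fetal DNA, and Sanger sequence them.

Two peaks in DNA but one in cDNA, following the same parent in both crosses, points to imprinting. Matching double peaks mean both alleles are expressed at that stage. For partial biases subtler than about 70:30, use amplicon sequencing.

Be wary of a maternal result, because contamination looks identical. Low expression in bulk decidua doesn't rule this out, since the maternal cells clinging to the placenta may express different genes. Check your gene in homozygous fetuses from a heterozygous mother: if her other allele appears in their placental cDNA, maternal cells are contributing.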